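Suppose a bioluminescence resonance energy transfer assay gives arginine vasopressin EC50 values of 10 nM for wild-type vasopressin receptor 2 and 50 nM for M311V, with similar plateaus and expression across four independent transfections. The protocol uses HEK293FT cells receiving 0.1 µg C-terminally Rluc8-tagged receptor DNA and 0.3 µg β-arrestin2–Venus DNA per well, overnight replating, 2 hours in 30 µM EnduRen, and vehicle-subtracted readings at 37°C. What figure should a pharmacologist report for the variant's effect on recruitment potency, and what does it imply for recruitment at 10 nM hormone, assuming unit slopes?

The signal begins when vasopressin binds surface receptor, which is then phosphorylated and recruits β-arrestin2–Venus. A C-terminal luciferase could affect activation or coupling along this route. However, both receptors carry the same tag, and residue 311 lies in the transmembrane core, away from the fusion. To create the shift, the tag would have to affect one receptor about five times more than the other, which nothing here suggests. Any effect on G protein coupling matters still less, because arrestin recruitment is measured directly.

Some receptor may remain inside the cell, emitting donor light without meeting hormone. A much larger retained fraction for M311V would tend to reduce its maximal response, so the similar plateaus and expression argue against this. Receptor internalised after stimulation generally keeps arrestin bound and continues to contribute signal.

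Finally, cellular esterases convert EnduRen into the luciferase substrate. Differences in conversion, or in cells recovered at replating, change brightness but largely cancel in the acceptor-to-donor ratio, while vehicle subtraction removes basal transfer. Neither should move the midpoint appreciably.

The figure to report is a fivefold reduction in β-arrestin2 recruitment potency for M311V, from an EC50 of 10 nM to 50 nM, or a fall in pEC50 from 8.0 to 7.3, with a similar maximum. With unit slopes, the fractional response is concentration divided by the sum of concentration and EC50. At 10 nM, wild type therefore reaches 50% of maximum and M311V about 17%, or one third of the wild-type recruitment.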